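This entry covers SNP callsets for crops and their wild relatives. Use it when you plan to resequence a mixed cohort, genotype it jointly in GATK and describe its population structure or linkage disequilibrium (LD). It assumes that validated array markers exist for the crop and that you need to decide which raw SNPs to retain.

Raw calls arise from both real variation and errors in sequencing or alignment, and even validated sites can be called poorly. Variant quality score recalibration (VQSR) learns from whichever sites you supply.

1. Find the markers in your calls and exclude those with QD < 2, FS > 60, MQ < 40 or SOR > 3. In tomato, training on the untouched list can yield a larger, noisier callset.
2. Use the remainder for training and truth at a 95% prior (Phred 13), reflecting their additional screening. Annotate with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
3. Apply the 99.9% tranche to the raw SNPs, so that sites outside the hard cutoffs are still considered.
4. For other species or panels, or when lost diversity matters, repeat with uncleaned markers and unchanged settings, because support comes from a limited region in tomato. Compare LD at extra and shared SNPs of similar frequency and missingness.
5. If the extras are many and equally sound, validate several from divergent samples and retain the extras on confirmation. In all other cases, release the cleaned callset.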